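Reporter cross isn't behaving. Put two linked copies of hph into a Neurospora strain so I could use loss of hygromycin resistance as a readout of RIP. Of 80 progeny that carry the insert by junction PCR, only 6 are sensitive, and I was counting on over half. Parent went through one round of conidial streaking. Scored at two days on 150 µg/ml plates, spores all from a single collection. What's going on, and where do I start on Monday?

My best bet is that you collected early spores. RIP is much less frequent in the first spores shot and rises as the cross ages.

1. On Monday, put a fresh lid on the cross if it is still shooting and collect late spores. Ripen them for a week, heat shock at 60°C for 30 to 45 minutes, and germinate without hygromycin. Set up a backup cross too, collecting separately at roughly two, three and four weeks.

2. Check that the parent still has both copies. Tandem repeats can collapse, including during the cross, and junction PCR won't reveal that. Run a Southern or spanning PCR on the parent and several resistant progeny.

3. Look up which strain you transformed. Mauriceville (FGSC 2225) is a natural rid mutant with little RIP, and a proficient partner is unlikely to help because RIP precedes nuclear fusion. If that's your host, rebuild in Oak Ridge. If its ancestry is mixed or unknown, sequence rid.

4. Consider a mixed parent, since one streak may leave nuclei with different copy numbers. If the parent gives mixed bands, do three more single-colony passages or isolate microconidia, then confirm the duplication before recrossing.

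5. Retest the 80 on 200 to 300 µg/ml with small inocula, alongside the parent and an untransformed strain. Heavy inocula or salty medium can let sensitives grow.

If copy number, background and controls are fine, sequence hph from a few resistant and sensitive progeny using flanking primers. Resistance needs only one working copy, so light RIP goes unscored. If late spores remain mostly resistant, rebuild with longer, closely spaced repeats.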